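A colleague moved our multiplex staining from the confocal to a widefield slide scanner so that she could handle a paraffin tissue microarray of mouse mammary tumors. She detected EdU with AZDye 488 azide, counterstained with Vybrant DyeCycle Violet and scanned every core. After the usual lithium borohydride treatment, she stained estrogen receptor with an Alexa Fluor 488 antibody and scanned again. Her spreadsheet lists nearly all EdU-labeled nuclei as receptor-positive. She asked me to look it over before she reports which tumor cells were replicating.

The double-positive counts cannot be used, because the second scan still contains the EdU. Borohydride bleaches Alexa Fluor 488 on antibodies, but EdU clicked with AZDye 488 stays bright even after repeated treatment. A scanner collects both dyes through the same filter, so a labeled nucleus can pass the receptor threshold without containing any receptor. Staining in EdU-negative nuclei shows only that the antibody works.

The simplest repair is to stain the next section of the array with the receptor in far-red, leaving green to EdU in every round after the click. If the antibody has to be green, she should reverse the order:

1. Stain the receptor and DNA, and scan.
2. Bleach with 1 mg/mL lithium borohydride for 15 minutes.
3. Rescan at the next round's settings and confirm that the green signal has gone. From images with matched settings, calculate the residual fraction as (post-bleach intensity − background) / (pre-bleach intensity − background). Do this after every bleach.
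4. Click for 30 minutes in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. The earlier bleach does not noticeably impair the reaction. Raising the azide to 2–10 µM adds background.
5. Scan EdU, and put any further markers in other channels.
6. Align the scans on DyeCycle Violet, which persists and needs no restaining.
7. Take an adjacent section through the same procedure without the receptor antibody. The share of its EdU-positive nuclei passing the receptor threshold estimates the false-positive rate.

The evidence for this persistence is qualitative and comes from mouse paraffin tissue, with neither the mechanism nor the surviving fraction established. She therefore has no standard correction to apply to her spreadsheet, and should test any other azide dye or bleach directly before relying on it.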